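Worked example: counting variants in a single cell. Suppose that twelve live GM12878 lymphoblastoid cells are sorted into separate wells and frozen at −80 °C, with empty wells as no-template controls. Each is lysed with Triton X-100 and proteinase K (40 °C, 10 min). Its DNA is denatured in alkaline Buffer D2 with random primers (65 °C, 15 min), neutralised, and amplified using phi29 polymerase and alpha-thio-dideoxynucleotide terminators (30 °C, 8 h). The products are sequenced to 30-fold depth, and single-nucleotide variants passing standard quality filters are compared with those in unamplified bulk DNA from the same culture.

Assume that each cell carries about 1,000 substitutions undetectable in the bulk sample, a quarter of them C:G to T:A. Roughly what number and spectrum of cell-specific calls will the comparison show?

I start with the true variants: allowing for dropout and filtering, I might recover 700–900, a quarter of them C:G to T:A. But what happens to the template before copying? Ten minutes at 40 °C is negligible for duplex DNA, whereas 15 minutes at 65 °C in alkali exposes single-stranded cytosines to deamination.

A diploid genome contains about 2.5 billion cytosines. Even a rough neutral-pH rate of a few per billion per second at 65 °C gives several thousand uracils in 900 seconds, and alkali raises that considerably. Phi29 reads uracil as thymine.

Would filtering remove them? Each lesion occupies one of only four original strands, so it appears in about a quarter of the reads, often more with uneven amplification. These are high-quality reads, and many such sites will pass. The terminators favour copying of the original template, which limits propagation of polymerase errors but preserves this damage. Neither bulk DNA nor empty wells will flag it.

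I therefore expect many thousands of calls per cell, plausibly tens of thousands, with roughly 90% or more being C:G to T:A and mostly artefactual. To approach the true count, I would denature on ice or remove uracil-bearing templates with uracil-DNA glycosylase before amplification.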